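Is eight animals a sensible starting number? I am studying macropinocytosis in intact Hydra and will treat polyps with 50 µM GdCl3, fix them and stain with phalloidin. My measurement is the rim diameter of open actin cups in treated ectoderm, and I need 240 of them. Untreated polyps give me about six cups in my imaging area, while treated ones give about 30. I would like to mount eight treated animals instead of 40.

Yes, 240 divided by 30 gives eight animals. Gadolinium's effect on cup counts is misleading when someone uses it to predict dextran-filled vesicles, because cups can accumulate without completing engulfment. You are measuring the open cups themselves, so the structures you counted are exactly the ones you need. Gadolinium does enrich them in intact Hydra, and whether they would later close has no bearing on your yield. Go ahead with the treated count, keep the same imaging area, and spread your animals across independent preparations, with a few spares for damaged mounts.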